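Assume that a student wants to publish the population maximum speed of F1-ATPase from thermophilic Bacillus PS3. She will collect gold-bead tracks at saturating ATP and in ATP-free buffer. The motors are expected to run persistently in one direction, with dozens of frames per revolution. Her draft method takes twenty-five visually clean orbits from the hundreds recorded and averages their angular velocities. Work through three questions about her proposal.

**1. What could a quick average get wrong?**

It could understate population speed. Wild-type yeast F1 with 60 nm gold reads about 20% slower at saturation from hand-picked angle traces than from spectral selection and measurement. Whether PS3 shares that gap is an open question, so she should test her recordings.

**2. How can she measure the untidy beads?**

She should use two-sided power spectra of x + iy, because angle tracking misses turns when noise crosses the center. After removing pairs and tracking jumps, she scores forward power F against reverse power R as sum(F − R)/sum(F + R), omitting drift frequencies. Starting minimums are 0.15 overall and 0.2 while rotating, checked against ATP-free buffer. Speed is the center of a Gaussian fitted to F − R.

**3. What determines which result she publishes?**

First she applies both estimators to her clean orbits, excluding any with over 2% of points inside one-third of the radius. Discrepancies call for examining crossings, pauses and frame rate. Then she compares their spectral speeds with every other rotor's, pooling enough to distinguish 20%. Agreement in both tests means keeping her draft method. If the clean orbits are slower, she publishes the spectral result.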